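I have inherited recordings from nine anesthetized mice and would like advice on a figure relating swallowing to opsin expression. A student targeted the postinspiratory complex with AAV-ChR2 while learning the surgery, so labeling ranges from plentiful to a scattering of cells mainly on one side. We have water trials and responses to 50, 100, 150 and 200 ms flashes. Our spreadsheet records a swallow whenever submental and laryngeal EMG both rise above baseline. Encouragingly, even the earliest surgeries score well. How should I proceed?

Paired bursts can arise in two ways. Light may trigger a complete swallow, which runs to its own schedule. With scattered, uneven labeling, it may instead drive both muscle groups without coordinating them, possibly by engaging the pattern generator incompletely. Your spreadsheet counts both, so those early scores could be inflated.

Rescore before plotting. Subtract the submental peak time from the laryngeal peak time, using each mouse's water trials as the reference. Fit burst length against flash length separately for each animal and pattern.

Keep as swallows the events with a positive difference that outlive brief flashes and hardly change in length. Put clear paired bursts with a negative difference, confined to the flash and growing with it, in an atypical mixed category. Retain separate categories for mainly laryngeal activation and no response, and mark uncertain calls.

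Have a blinded colleague count cells on each side, then plot the categories against total and imbalance, showing atypical animals separately. Support for this pattern is limited, and low numbers have not been separated from asymmetry, so avoid a cell-count cutoff.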